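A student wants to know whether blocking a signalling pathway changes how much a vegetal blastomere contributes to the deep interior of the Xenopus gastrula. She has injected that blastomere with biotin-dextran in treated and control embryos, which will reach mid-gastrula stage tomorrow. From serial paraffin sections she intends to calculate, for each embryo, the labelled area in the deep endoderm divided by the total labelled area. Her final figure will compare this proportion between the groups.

**Question 1. Which processing choice deserves most attention if her proportions are to be trusted?**

She should attend to the clearing time. Deep endoderm is very yolky, and if it crumbles away, her proportion will be too low. Unequal losses could even mimic a treatment effect. The obvious precaution is to limit xylene to about 30 minutes to avoid brittleness, yet yolk-rich early embryos reportedly section better after a whole night in it. One possible explanation is that solvent moves slowly through packed yolk, leaving residual alcohol that excludes paraffin.

**Question 2. How should she get from embryos to measurable slides?**

She fixes in MEMFA for at least an hour, then uses 70% ethanol for 24 hours, absolute ethanol for one hour and absolute isopropanol for one hour. She clears for **12–16 hours in pure xylene**, with room temperature a sensible choice. After one hour in paraffin at 65°C, she embeds and cuts 8–10 μm sections.

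The tracer remains detectable. Slides go through xylene, absolute ethanol and 70% ethanol for two minutes each, followed by a wash in Tris-buffered saline at pH 7.5. She incubates them overnight at room temperature in 1:5,000 streptavidin–alkaline phosphatase, washes, and equilibrates in phosphatase reaction buffer at pH 9.5. Colour develops overnight in 10% BM purple at 4°C in the dark. She then sums the labelled areas across each series and calculates her proportion.

**Question 3. What should she verify before committing the experimental embryos?**

She should confirm in spare siblings that the vegetal yolk is retained and the blastocoel roof is undamaged, because long clearing has only qualitative support from one laboratory and no established optimum. A hollow or soft core should first make her question whether dehydration, clearing and infiltration were complete. To refine the schedule, she can give portions of one batch different clearing times, hold everything else constant, and compare the share of intact sections per embryo.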